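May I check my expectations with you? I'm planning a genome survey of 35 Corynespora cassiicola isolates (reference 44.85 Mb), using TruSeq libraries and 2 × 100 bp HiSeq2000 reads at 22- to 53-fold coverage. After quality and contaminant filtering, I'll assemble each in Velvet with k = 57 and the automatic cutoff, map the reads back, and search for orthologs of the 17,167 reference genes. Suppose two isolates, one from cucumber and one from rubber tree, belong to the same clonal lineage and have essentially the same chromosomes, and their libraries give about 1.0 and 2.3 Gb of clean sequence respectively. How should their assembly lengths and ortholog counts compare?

Velvet builds its graph from k-mers, so k-mer coverage is what counts. A 100 bp read contains 44 overlapping 57-mers, which makes that coverage 0.44 times the base coverage. Your libraries give about 22-fold and 51-fold, or roughly 10-fold and 22-fold in k-mers, a little less after errors.

Is 10-fold thin enough to lose real sequence? With random sampling, well under 0.1% of k-mers would be missed, and the automatic cutoff scales with each library's coverage. Uneven coverage will add some gaps, but these mostly break contigs while removing few bases. A gene split across contigs will generally still be found by an ortholog search, and repeats will collapse in both assemblies. Losing megabases or a substantial share of genes would take considerably shallower data.

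So I would expect nearly the same assembly length, around 45 Mb if this lineage resembles the reference, and nearly the same ortholog count, both agreeing within roughly a percent or two. The cucumber assembly will probably have more contigs and a lower N50, with essentially the same gene content.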